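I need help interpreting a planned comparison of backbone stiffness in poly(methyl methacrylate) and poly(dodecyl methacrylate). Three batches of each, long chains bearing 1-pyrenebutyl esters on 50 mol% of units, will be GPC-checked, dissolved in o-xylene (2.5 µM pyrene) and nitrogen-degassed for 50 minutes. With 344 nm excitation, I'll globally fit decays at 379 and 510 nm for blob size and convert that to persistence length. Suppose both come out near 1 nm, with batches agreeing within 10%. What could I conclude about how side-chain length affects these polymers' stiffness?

Blob analysis estimates how much backbone an excited pyrene can explore before meeting another and forming an excimer. It reports on the parent polymer only when labels are sparse, typically a few mol% up to roughly ten, so that they barely alter the chain and encounters depend on backbone motion.

At 50 mol%, about three quarters of randomly placed pyrenes have a labelled immediate neighbour. Excimer will form mostly through rapid local encounters and preassociated pairs, leaving little information about backbone flexibility. Half the methyl or dodecyl groups have also been replaced by the same bulky substituent, which should stiffen the methyl polymer and make the two materials more alike. Diluting to 2.5 µM only suppresses encounters between chains, and batch agreement only shows reproducibility.

You therefore could not conclude that side-chain length has no effect, or assign 1 nm to either parent polymer. Remake each at several labelling levels, roughly 2 to 8 mol%, and check that blob size is independent of pyrene content before comparing persistence lengths.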